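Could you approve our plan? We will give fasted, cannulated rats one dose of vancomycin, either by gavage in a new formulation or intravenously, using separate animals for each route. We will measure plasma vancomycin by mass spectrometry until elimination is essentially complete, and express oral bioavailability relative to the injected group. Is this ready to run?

Carryover is the usual concern, but each rat receives only one dose.

You are using an injected group as your yardstick, and a yardstick with unrecognised activity can hide an effect. For that to happen, it must share a response that you assume it lacks. This arises in microbiome work: repeated intraperitoneal vancomycin lowers rats' plasma secondary bile acids and hippuric acid much as oral dosing does, possibly by reaching the gut in bile.

Your endpoint, however, is the drug's own concentration. The intravenous group only has to represent complete delivery to the blood, which it does by definition. Any loss into bile is simply part of clearance.

Go ahead as planned. Calculate each animal's area under the concentration curve, divide by its dose, and report the ratio of oral to intravenous means with a confidence interval.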